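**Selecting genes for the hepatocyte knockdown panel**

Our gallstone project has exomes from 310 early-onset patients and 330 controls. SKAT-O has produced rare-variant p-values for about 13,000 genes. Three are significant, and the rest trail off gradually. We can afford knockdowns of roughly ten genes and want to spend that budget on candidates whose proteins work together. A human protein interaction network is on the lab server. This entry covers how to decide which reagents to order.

Draw the panel from HotNet2 subnetworks. The input list largely decides your order, because HotNet2 filters the genes you heat and rarely rescues others.

1. Rank all m p-values, smallest first, and calculate q(i) = min over j ≥ i of m × p(j)/j. Keep network genes with q < 0.5. The customary 0.05 discards modest causal signals.
2. **If fewer than 20 qualify, as is usual, take the 20 best-ranked network genes.** Shorter lists may not run. Padding to 50 or 100 can leave most reported genes false, wasting knockdowns, and local false discovery rate inflections give unstable cutoffs.
3. Assign these genes heat −log p and all others zero, which keeps the noisy tail out.
4. Record results at all four edge thresholds (δ), since none is established as best.
5. Favor persistent members with good individual evidence, because significant subnetworks can contain bystanders. Consider strong isolated hits separately, as HotNet2 misses them.

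Twenty is a working floor supported only by simulation. Before ordering, permute case-control labels and repeat everything, including selection, to see what chance produces.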